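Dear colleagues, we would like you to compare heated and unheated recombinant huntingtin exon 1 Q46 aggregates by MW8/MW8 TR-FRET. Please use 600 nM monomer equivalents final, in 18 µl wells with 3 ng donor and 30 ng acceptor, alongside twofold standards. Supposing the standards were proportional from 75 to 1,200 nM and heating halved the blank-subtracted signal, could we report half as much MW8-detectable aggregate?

Reply: Measuring a loss without washing makes us check how near background the samples will fall. Assays that depend on paired labels lose sight of dilute targets, probably because free label overwhelms the few pairs. For these aggregates, that happens below roughly 40 nM, so a 10 nM sample would probably look empty. Picomolar work needs washed electrochemiluminescence.

Your comparison, though, runs from 600 nM to the equivalent of 300 nM. Both are comfortably inside the window of about two log units above that limit, and both would be bracketed by proportional standards. You could therefore report the halving as you describe. Several hundred nanomolar is the right level, and your antibody amounts suit the volume, so we will run the plate as requested.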